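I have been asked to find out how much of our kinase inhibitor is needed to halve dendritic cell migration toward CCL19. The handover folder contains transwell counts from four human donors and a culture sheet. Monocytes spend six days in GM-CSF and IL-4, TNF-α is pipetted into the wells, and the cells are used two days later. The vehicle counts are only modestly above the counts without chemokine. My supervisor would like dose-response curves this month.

An IC50 needs a solid vehicle response, so I should look at the cells before fitting anything. Nothing on this sheet removes IL-4. It is needed for differentiation, but during TNF-α maturation it holds down CCR7, the receptor for CCL19. I could be losing approaching half of the migration before adding any drug.

Changing half the medium is unlikely to help enough, since even 1 ng/mL of IL-4 lowers CCR7. I will prepare new cells as follows.

1. I will collect the immature cells, floaters included, spin them down and discard the supernatant.
2. I will wash them three times in a large volume of cytokine-free RPMI. This is the step I cannot skimp on.
3. I will resuspend them in fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, and harvest at 48 hours. They should keep their viability and identity that long without IL-4.
4. On the first run, I will also keep an immature portion and a portion matured with IL-4 from each donor. Donors vary, and the evidence comes from one laboratory's serum-containing cultures.
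5. I will confirm identity with CD1a and DC-SIGN, then stain CCR7, CD25 and CD83 together. CD83 alone could pass cells that lack the receptor I need.
6. I will allow five hours of migration across 8 µm pores toward 500 ng/mL CCL19, in RPMI with 1% human albumin. Each condition gets its own medium-only wells, because IL-4 can raise background movement.

Once the vehicle response is convincing, I can titrate the inhibitor on the washed preparation. At each dose, net migration is the CCL19 count minus the matching medium-only count. I will divide that by net migration in vehicle and fit each donor separately. The inherited counts will stay out of those fits.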